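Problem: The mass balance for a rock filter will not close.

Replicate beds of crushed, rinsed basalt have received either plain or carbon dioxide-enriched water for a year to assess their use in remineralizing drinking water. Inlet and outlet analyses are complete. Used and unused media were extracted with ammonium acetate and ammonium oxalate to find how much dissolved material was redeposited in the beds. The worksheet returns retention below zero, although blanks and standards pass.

Likely cause: The worksheet treats unused medium as a constant background. Fresh basalt, however well rinsed, can release more to these reagents than leached basalt. Used minus unused then represents deposits gained minus original extractability lost. Wear of crushing-damaged surfaces is the suspected mechanism, but it is unconfirmed.

Check: Verify identical extraction conditions and the scaling: moles = (extract molarity − blank molarity) × extract litres × bed dry mass / subsample dry mass. Look for a start-up surge in outlet solutes, which would suggest loss of highly reactive material.

Fix: Replace "retention" with "net change in extractability", and report both media's acetate-extractable and oxalate-extractable pools. To assess carbon dioxide, subtract the plain-water beds' mean pool from the enriched beds' mean after equal leaching time. This effect is relative. Report cumulative outlet export minus inlet supply as minimum release, without adding the negative term. No general correction factor is available.

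Limits: Negative values do not exclude deposits, and supersaturated water does not prove them. Inspect the grains and compare extract ratios with the basalt's minerals and glass. Failing such evidence, record deposition as unresolved, with used-medium pools as maxima for extractable deposits.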